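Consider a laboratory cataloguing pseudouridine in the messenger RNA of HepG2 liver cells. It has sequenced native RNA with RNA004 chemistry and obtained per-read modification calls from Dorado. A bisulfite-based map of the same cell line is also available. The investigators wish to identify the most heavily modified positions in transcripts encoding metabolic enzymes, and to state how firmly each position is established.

The usual first move is to seek confirmation in uridines misread as cytidine. This signature, familiar from RNA002, is often nearly absent under RNA004, even at complete modification. Low mismatch should therefore carry no penalty. Nor should cytidine calls be scored as modified, as they can arise from genetic variation or misplaced reads.

The appropriate score is A = M/V − F. Here V is the number of reference-matching reads classified as modified or canonical, and M is the number of those classified as modified. F is the false-positive rate for the site's centred 9-mer in unmodified in vitro transcribed RNA, analysed identically. After excluding variants, retain positions with V ≥ 20 and A ≥ 0.20, and order them by A.

Retained positions that the bisulfite map supports qualify as high confidence. The rest remain candidates, since the methods can disagree widely and it is unclear which errs.

Findings vary among laboratories, and synthetic validation is narrow. Readers should verify the approach at important positions with paired modified and unmodified oligonucleotides.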